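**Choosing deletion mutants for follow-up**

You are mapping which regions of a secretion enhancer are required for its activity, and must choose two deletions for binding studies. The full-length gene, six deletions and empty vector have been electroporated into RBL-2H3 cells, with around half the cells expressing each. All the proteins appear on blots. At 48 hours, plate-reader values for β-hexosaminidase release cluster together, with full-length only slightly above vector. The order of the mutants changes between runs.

Most people first add wells and rescale each mutant to the full-length response. That divides by a small, noisy difference. Secretion from untransfected cells has roughly halved every gap, so active and inactive deletions look alike. Widen the gaps before choosing: just one day of G418 can turn a half-positive culture into one approaching 90%, without making eight stable lines.

**Remedy**

1. Verify a mammalian neomycin-resistance cassette in every construct and the empty vector.
2. Pilot the schedule below with an EGFP resistance plasmid. Measure the live positive fraction by flow cytometry without drug (p) and with it (q). Yield should be about p/q if positive cells are unharmed, but count survivors. Until then, budget at least twice the usual cells.
3. For each cuvette, combine about 6 million cells, 600 µl DMEM and 25–50 µg plasmid. Begin with 250 V and 950 µF.
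4. Culture in complete medium without G418 for 24 hours.
5. **Treat every culture, including vector, with 0.6 mg/ml G418 from hour 24 to hour 48.**
6. Rinse off dead cells, plate matched viable numbers, and sensitize with IgE. Overlap sensitization with selection only after testing that combination.
7. Measure stimulated and spontaneous release for each construct as supernatant activity/(supernatant activity + lysate activity).

**Before choosing mutants**

Require full-length protein, or a known enhancer such as Munc13-4, to separate clearly from vector. Selected controls must remain antigen-responsive, with spontaneous release typically under 3%. Confirm that selection increases transgene product per microgram of lysate, and that apparently inactive deletions are expressed comparably to full-length. Then pursue those that reproducibly lose activity.

**If enrichment disappoints**

Titrate the drug in electroporated cells during the same interval, since this dose reflects a single laboratory's experience. Roughly a tenth of survivors will remain negative even when it works, and poorly transfected cultures will probably end up less pure.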